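A hasty reader, seeing mouse muscle regenerate after deletion of the CaMKII genes, would call the enzyme dispensable. But the protein can survive for months in resting stem cells, and probably still contributes to the first repair.

Likewise, mutating the phosphate-binding residues of yeast Cdc5 seems to abolish docking in vitro, yet much of this kinase still reaches its chromosomal partner, possibly using its intact binding cleft. Neither intervention delivers the absence it promises.

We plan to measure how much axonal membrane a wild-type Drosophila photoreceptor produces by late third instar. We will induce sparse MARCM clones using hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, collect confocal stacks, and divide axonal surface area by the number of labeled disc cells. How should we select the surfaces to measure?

Selecting everything green would also take a promised absence on trust, and any remainder would inflate the total.

- The intervention is Gal80 repression, matching the deletion and the docking mutations.
- The remainder is nonclonal GFP, matching the surviving enzyme and recruitment, although no common mechanism is known.
- The error is too much membrane per cell, especially in small clones.

In this genotype, Bolwig's nerve, the larval optic nerve, is known to stay green despite Tub-Gal80. Learn its course through the optic stalk into the brain from unshocked larvae of the same genotype. Image the entire disc, stalk and lobe, mask the nerve first, and measure only axons traceable to green disc cell bodies. Clone-free preparations should then yield no measured axons.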